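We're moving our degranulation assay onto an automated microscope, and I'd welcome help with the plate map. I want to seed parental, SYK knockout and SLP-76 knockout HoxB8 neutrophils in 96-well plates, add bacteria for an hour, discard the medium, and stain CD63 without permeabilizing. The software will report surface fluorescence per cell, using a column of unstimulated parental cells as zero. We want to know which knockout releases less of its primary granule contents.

Add unstimulated columns for both knockouts, and keep that medium.

Both knockouts have reduced surface CD63 at rest. They stay dimmer after stimulation, yet rise by a similar or larger factor, so a parental zero would count their low starting point as failed secretion. Calculate stimulated minus resting, and stimulated divided by resting, within each genotype. You need both because an intact ratio can accompany a smaller increase.

Before staining, transfer the medium to a matching plate, spin out any cells and measure myeloperoxidase (MPO). A microscope reads the same surface marker as a cytometer, and that marker can disagree with cargo. *Yersinia* YopH stops MPO release in these cells but only roughly halves the CD63-positive fraction. Different bacterial doses in separate assays could contribute to that gap, and sampling one well for both removes that ambiguity.

Run the plate in three independent experiments, expressing each knockout's increase as a fraction of the parental increase. Rank by imaging if the two readouts agree. If they separate beyond replicate scatter, confirm with elastase and rank by secreted cargo.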